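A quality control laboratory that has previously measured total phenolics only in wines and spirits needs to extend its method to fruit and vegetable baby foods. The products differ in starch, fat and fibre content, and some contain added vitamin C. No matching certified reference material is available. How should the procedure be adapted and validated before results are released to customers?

Keep the existing colorimetric step, presumably Folin-Ciocalteu with gallic acid standards, but add an extraction and a vitamin C correction, then validate by product group. Spiking and an independent comparison can substitute for a certified material.

As a starting point, extract 1 g of homogenised food with 10 mL of 70% acetone containing 0.5% acetic acid. Sonicate for 15 minutes, keeping it cool, then centrifuge at low speed, repeat and make the combined extracts up to 25 mL. This leaves most starch and fibre behind. Defat fatty products with hexane first, and match the standards' solvent to the extracts.

Vitamin C reacts strongly with Folin and can dominate the result. Measure ascorbic acid in the same extract at the same time, preferably by HPLC, and subtract its contribution using an ascorbic acid Folin curve. Without HPLC, use ascorbate oxidase on a buffered aliquot after removing the solvent. Check unfortified products too.

Validate on fruit, starchy, fatty and high-fibre products, including a fortified one, with criteria set beforehand:

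- Confirm that a further extraction adds less than about 5%, since spikes cannot demonstrate release of native phenolics.
- Check for clarification losses, since fine solids may retain phenolics even after sonication. Compare the spun extract with an unspun one, filtering both (0.22 µm nylon) after colour development, along with standards and blanks. If the unspun result is clearly higher, adopt that order or state that results cover only the clarified extract. The extra signal may not all be phenolic.
- Spike before extraction at three levels, aiming for roughly 85 to 115% recovery.
- Compare standard addition and solvent calibration slopes. If they differ by over 10%, dilute further or use standard addition.
- Run independent duplicates on six days with two analysts, aiming for RSDs below about 5% within days and 10% between days.
- Verify the correction at the highest expected vitamin C level.
- Establish the working range, quantification limit, extract stability and measurement uncertainty.
- Exchange samples with an experienced laboratory using an equivalent method.

Freeze portions of one well-mixed puree as a control to chart with every batch. Before release, approve the procedure and check whether the accreditation scope needs extending. Report extractable phenolics as mg gallic acid equivalents per 100 g as sold, stating the clarification step and vitamin C correction.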